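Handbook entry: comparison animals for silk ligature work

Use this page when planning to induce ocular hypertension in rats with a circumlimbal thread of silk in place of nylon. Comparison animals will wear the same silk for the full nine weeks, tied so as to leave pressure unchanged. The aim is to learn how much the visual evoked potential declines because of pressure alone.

1. Leave visible space between silk and conjunctiva. With nylon in Long Evans rats, roughly half of snug loops that initially leave pressure normal cause lasting hypertension within three to five weeks, damaging the controls.
2. Take awake pressures weekly for all nine weeks. Slack nylon loops fail less often, but some still fail. Silk is untested, so assume it needs equal watching.
3. Set the cutoff before surgery, so that results cannot sway it. Exclude any comparison eye with fewer than 80% of readings under 20 mmHg.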